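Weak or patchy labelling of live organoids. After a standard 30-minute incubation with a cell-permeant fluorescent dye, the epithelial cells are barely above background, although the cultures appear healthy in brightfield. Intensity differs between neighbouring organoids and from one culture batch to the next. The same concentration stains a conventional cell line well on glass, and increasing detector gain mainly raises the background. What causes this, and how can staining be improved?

The likeliest cause is poor dye delivery through the matrix. Gel slows access and can bind hydrophobic dyes, so labelling varies with depth, organoid size and dome volume. Use 5 to 10 µl domes, stain for 60 to 90 minutes at 37°C, and try two to five times the cell line concentration, checking for toxicity. Wash two or three times for five minutes to lower background.

Active efflux comes next, because many epithelia pump out dyes such as calcein AM and Hoechst 33342. Verapamil at about 50 µM or probenecid at 1 to 2.5 mM during loading and imaging can help, although either may affect functional readouts. AM ester dyes can also hydrolyse before entering cells, so use a fresh aliquot in serum-free medium.

To distinguish these, stain intact domes alongside organoids released with cold recovery solution, each with and without inhibitor, and include an unstained control. Improvement after release points to the matrix, while improvement with inhibitor points to efflux. Compare organoids of similar size near the coverglass, since signal also falls with imaging depth.

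If staining in gel remains uneven, label released organoids in suspension and re-embed them in a thin layer, coating tips and tubes with BSA to limit losses. For long-term tracking, a genetically encoded reporter is more dependable.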